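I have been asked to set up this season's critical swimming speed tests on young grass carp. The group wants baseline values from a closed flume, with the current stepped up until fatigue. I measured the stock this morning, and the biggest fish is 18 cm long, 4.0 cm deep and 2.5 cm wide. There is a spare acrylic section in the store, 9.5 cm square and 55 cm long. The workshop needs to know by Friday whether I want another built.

A measured critical speed depends on how much of the channel the fish fills. At just under the accepted 10%, I should expect values around a fifth to a quarter below those at 2%. The likely reasons are uneven acceleration of water past the body and a restricted stroke, which occurs even when the tail has space.

My biggest fish has an area of π × 4.0 × 2.5 / 4 = 7.9 cm², nearly 9% of the spare section. Could I apply the solid-blocking correction? That would leave about four fifths of the shortfall, so I need a new section.

Baselines need accuracy, so I will aim for 2%. The side is √(7.9/0.02), rounded up to 20 cm. Four body lengths means at least 72 cm between screens. If the pump cannot drive that, 13 cm keeps me below 5%, although that ceiling is unproven. I would then check it against a 20 cm section using size-matched fish, separate calibrations and one protocol. I will also film from overhead, watching for tail amplitude flattening while beat frequency rises.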